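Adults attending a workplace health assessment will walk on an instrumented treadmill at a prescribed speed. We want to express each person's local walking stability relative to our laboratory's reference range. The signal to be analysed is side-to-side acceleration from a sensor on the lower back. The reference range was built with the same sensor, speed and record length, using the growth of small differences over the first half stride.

We will use the conventional fixed window. Window choice becomes a concern when one interval is taken to represent the rapid divergence of several force-plate signals. Vertical force finishes that phase in about 0.5–0.75 stride, whereas centre of pressure takes about 1.5–2 strides laterally and longer along the belt. Fitting by curve height can help in that case. Our analysis has one trunk signal and a reference defined over half a stride, so no such mismatch arises, and changing the window would invalidate the comparison.

We will copy the reference procedure's stride count, filtering, resampling, delay and embedding dimension. Each embedded point will be matched to its nearest neighbour in another cycle. We will average the natural logarithms of the pairs' distances at each subsequent time and fit a straight line from 0 to 0.5 stride.

The slope will be reported as the short-term divergence exponent per stride, together with its position in the reference range. Routine checks will cover sensor dropouts and misidentified strides.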